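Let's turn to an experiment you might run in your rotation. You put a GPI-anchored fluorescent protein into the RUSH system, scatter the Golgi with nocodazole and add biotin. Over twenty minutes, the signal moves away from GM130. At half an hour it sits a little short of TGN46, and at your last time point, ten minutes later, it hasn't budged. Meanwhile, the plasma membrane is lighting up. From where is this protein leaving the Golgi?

You'll be tempted to say that it skips the trans-Golgi network, the TGN. But think of an uneven dumbbell. It balances somewhere along the bar, where there is hardly any weight. Biotin release is effectively irreversible, so latecomers probably keep loading the cis end while earlier molecules gather in the TGN. Your microscope reports the balance point.

How do we find the weights? First, we wait. Follow the cargo for an hour or so, until the ER has drained, and ask whether it moves beyond galactosyltransferase to meet TGN46. Second, we look closer. Label the cargo with immunogold at the half hour, and count particles compartment by compartment under the electron microscope, in more than fifteen stacks. A dumbbell shows up as separate cis and TGN peaks. Third, we ask where secreted molecules have been. Give a soluble version a site for furin, mainly a TGN protease, and blot for cleaved product in the medium. Cleavage alone won't settle it, because furin also occurs further downstream.

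You need all three to agree. The evidence is largely from HeLa cells, and not every lab sees the same thing, so test your own line.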